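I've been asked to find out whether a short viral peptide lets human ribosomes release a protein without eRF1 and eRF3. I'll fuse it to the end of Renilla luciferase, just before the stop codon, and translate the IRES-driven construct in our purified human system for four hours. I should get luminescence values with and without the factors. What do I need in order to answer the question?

My readings will come from whatever active enzyme accumulates over four hours, however it got there. Even with an ordinary stop codon, this system loses little activity without release factors, while some product shifts into slower, RNase-resistant bands, probably because a mismatched tRNA reads the stop. A bright fusion would therefore tell me little about the peptide.

Above all, I need to show that omission impairs termination on plain luciferase in the same mixture. Labs get different results here, so I'll check at our own time and magnesium concentration. I'll tag both constructs at the N-terminus, run each with and without the factors, and include a tube lacking eEF2 for baseline. Every tube gets an activity reading and a blot.

I'll choose the gel for the possible extensions, at 0.11 kDa per downstream codon, and compare RNase A-treated and untreated aliquots at neutral pH to distinguish peptidyl-tRNA from longer protein.

If plain luciferase loses most of its activity, I'll compare the constructs by light. If it stays bright but shifts, I'll compare their shifts. If it does neither, I'll look for contamination and measure peptide release directly before claiming independence.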